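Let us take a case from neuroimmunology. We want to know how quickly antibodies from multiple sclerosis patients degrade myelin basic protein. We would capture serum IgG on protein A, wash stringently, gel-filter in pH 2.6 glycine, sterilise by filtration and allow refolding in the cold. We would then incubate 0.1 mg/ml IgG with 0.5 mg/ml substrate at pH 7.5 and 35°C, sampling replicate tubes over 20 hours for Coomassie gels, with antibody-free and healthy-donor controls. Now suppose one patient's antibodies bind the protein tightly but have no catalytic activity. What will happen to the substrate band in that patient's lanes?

An SDS gel reports the size of polypeptide chains. Heating in sample buffer pulls antibody and antigen apart, so myelin basic protein that has merely been bound runs at its usual position, about 18.5 kDa. The band fades, and smaller fragments appear, when peptide bonds are cut.

Because this protein is largely unfolded and easily digested, we might wonder whether traces of serum protease could cut it over 20 hours. Such an enzyme would have to stay with the IgG through protein A capture and stringent washing, then accompany it through gel filtration at pH 2.6, and still be active afterwards. The acid disrupts noncovalent complexes, allowing the column to separate typical smaller proteases from 150 kDa IgG, and sterile filtration prevents microbial growth from supplying new ones. Meaningful carryover is therefore unlikely, and our healthy-donor and antibody-free tubes would reveal background digestion from the procedure or the substrate.

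Nor can binding noticeably deplete the band. We have roughly 0.7 µM IgG against 27 µM substrate, so even if every antibody were specific, only about 5% of the substrate would be held, and that is released before loading.

We therefore expect this patient's substrate band to keep essentially the same position and intensity throughout the 20 hours, with no accumulating fragments, just as in the controls. On reducing gels, the antibody's heavy and light chains will sit unchanged above it, near 50 and 25 kDa.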